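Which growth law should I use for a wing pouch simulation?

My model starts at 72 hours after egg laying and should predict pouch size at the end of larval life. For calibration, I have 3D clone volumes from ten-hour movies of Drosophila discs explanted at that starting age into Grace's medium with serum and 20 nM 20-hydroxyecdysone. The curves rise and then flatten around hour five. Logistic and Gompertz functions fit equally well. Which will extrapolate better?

Neither is safe yet, because both would turn that plateau into a biological size limit. In larvae, the pouch keeps growing well beyond this age, doubling roughly every ten or eleven hours on average at 25 °C. You may be fitting the decline of your culture.

Low-ecdysone medium can support young discs poorly. One candidate reason is extracellular adenosine, an inhibitor of fly cell proliferation that larvae remove enzymatically. Test adenosine deaminase (ADA) before fitting anything or trying insulin.

1. Make two batches of your present medium. Give one ADA at 8.3 ng/ml, or 41.5 µl of freshly diluted 10 µg/ml enzyme per 50 ml, and give the other vehicle. Record the specific activity in case you need to titrate. Methoprene reportedly adds nothing, so omit it.
2. Induce sparse cytosolic GFP clones in siblings, dissect 12 hours later at your starting age, and put the discs directly into either batch.
3. Film both groups under porous membranes on 50 µm spacers, taking stacks with 1 µm steps every 10 minutes for ten hours at 22 °C. Culture unimaged discs alongside to check for phototoxicity.
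4. Obtain each hourly volume from the mean of three successive frames, and plot g = ln(V₂/V₁)/(t₂ − t₁).
5. Compare g and mitoses after hour five.

If ADA prolongs growth, your fitted ceiling depended on the medium and does not belong in the model. Estimate the early growth rate from the sustained part of the new curves, allowing for temperature, and constrain later growth with discs from older larvae. If ADA makes no difference, investigate oxygenation, compression and insulin signalling before accepting a ceiling.

The case for ADA rests on qualitative experience, so there is no correction factor that could rescue your existing curves.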